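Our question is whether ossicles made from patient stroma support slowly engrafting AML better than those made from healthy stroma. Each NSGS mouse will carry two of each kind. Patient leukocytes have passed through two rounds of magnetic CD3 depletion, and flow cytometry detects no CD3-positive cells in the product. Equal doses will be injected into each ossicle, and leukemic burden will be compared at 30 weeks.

Proceed with direct ossicle injection and compare stromal sources within each mouse. Intravenous delivery would be preferable if these were unsorted cells protected only by OKT3, because locally deposited T cells can persist and cause graft-versus-host disease ahead of a slow leukemia. Here the T cells have already been physically removed.

Measure human myeloid burden in each ossicle, and analyze paired differences while accounting for patient sample. Reports on route and T-cell control are few and mixed across laboratories, so retain CD3 in the monthly panel to confirm that it stays negative.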